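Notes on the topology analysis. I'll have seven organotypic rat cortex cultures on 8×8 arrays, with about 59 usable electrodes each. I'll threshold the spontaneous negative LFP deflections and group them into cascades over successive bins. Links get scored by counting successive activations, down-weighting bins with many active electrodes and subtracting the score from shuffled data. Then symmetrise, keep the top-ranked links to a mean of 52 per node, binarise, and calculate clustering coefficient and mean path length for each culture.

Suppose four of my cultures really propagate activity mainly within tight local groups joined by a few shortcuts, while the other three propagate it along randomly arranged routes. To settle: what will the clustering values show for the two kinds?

Clustering is the fraction of a node's neighbour pairs that are themselves linked, so I need to know how many would be linked by chance. With 59 electrodes, each node has 58 possible partners. Keeping a mean of 52 retains about 1,534 of the 1,711 possible links, a density of 0.90. A random graph has clustering roughly equal to its density, so the three randomly routed cultures will give about 0.90.

Could the locally organised cultures rise clearly above that? Their true links should rank highest, but filling the quota means adding most of the weak, indirect and chance pairs too, and binarising makes these count as much as the strong ones. Only about six partners per node are left out. Their arrangement might lift clustering by a few hundredths, but that would describe the pattern of the lowest scores. Path length won't help either, since every unlinked pair will be two steps apart, giving about 1.10 in every culture.

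I should instead keep only links that significantly exceed the shuffled scores, compare cultures at matched sparse densities of roughly 5 to 12 links per node, and normalise clustering to degree-preserving randomised graphs.

As planned, both kinds will show clustering of about 0.9, close to their randomised controls. The high values will reflect saturation and won't reliably separate the four locally organised cultures from the three random ones.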